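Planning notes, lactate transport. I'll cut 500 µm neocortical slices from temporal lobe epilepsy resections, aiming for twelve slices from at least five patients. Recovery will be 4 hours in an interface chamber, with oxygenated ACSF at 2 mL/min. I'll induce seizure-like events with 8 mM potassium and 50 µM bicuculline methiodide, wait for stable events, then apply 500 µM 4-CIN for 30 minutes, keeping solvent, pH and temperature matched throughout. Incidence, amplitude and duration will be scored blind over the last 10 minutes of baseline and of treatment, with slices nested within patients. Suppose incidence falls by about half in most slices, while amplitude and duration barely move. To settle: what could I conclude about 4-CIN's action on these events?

By the time your slice meets the drug, it has had four hours to recover from cutting and has settled into repeated discharges in high potassium and bicuculline. Could it simply be tiring? Rundown would have to halve incidence within about half an hour, across most slices, just after a stable baseline. Well-oxygenated human slices at an interface generally sustain activity for hours, and failing tissue would probably also produce smaller or shorter events. Rundown is therefore an unlikely explanation, though washout or a few vehicle-only recordings would confirm that.

As 4-CIN soaks in, the cells experience more than reduced lactate transport. At 500 µM it can also substantially inhibit mitochondrial pyruvate uptake, and may alter intracellular pH despite your matched bath. These effects limit what you can say about mechanism, but they would still be actions of the drug.

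You could reasonably conclude that 4-CIN roughly halves the incidence of seizure-like events in this model, with little effect on their size or duration once started. That suggests it impedes initiation or slows recovery between events. It is consistent with a role for lactate transport, although establishing that would need a more selective inhibitor, such as AR-C155858.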